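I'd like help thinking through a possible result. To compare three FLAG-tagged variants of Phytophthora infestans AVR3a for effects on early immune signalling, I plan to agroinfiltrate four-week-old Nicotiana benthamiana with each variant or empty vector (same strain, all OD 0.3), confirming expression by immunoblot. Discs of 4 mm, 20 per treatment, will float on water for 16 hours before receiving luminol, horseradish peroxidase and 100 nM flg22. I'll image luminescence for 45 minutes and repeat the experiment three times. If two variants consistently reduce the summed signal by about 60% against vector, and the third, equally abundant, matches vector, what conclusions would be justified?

Your comparison depends on the discs being equally able to respond. Agroinfiltration can alter flg22 responsiveness, but your vector control shares the strain, density and handling, and the overnight float lets wound responses subside. The third variant also shows that simply producing a similar amount of tagged protein doesn't lower the signal.

Tissue damage could reduce luminescence too, but it would have to be extensive to remove 60%. N. benthamiana lacks R3a, the potato receptor through which AVR3a triggers cell death, so this is unlikely in healthy-looking leaves.

You would be justified in concluding that two variants suppress the flg22-triggered oxidative burst by about 60% when expressed in this host, while the third has no detectable effect despite accumulating equally. Its sequence differences therefore impair this activity, although the immunoblot cannot distinguish a lost interaction from altered folding or localization. Check the time courses so that you can say whether the burst is smaller, delayed or both. The result would not identify the host target or establish effects on MAP kinase activation, other elicitors or virulence, and the third variant could retain other AVR3a functions.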